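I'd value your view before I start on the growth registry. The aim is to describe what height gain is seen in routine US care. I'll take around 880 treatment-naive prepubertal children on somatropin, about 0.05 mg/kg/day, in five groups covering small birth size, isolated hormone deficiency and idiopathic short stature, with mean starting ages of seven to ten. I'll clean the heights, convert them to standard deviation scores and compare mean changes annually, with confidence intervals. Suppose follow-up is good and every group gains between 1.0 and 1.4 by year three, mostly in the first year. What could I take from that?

Your groups will differ in more than diagnosis, and younger or shorter children generally gain more on treatment. Differences in starting age, height and sex could plausibly produce a few tenths of a standard deviation, enough to explain the whole spread from 1.0 to 1.4. That would undermine a claim that one diagnosis responds better, but your aim is to describe the children actually treated, and their case mix belongs in that description.

The other comparison is with the growth reference. Converting to standard deviation scores removes normal growth only if these children would otherwise have held their position on the chart. Short children may drift upwards through regression to the mean, and by year three the older ones will be compared with peers entering puberty, whose timing they may not share. Those errors won't cancel equally across groups. However, height is measured precisely, spontaneous catch-up after small birth size is mostly over in early childhood, and untreated drift at these ages is usually a few tenths at most. It would have to approach a full standard deviation to account for your result. A gain concentrated in the first year, when most are still prepubertal, is also the expected pattern of a somatropin response.

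You could therefore conclude that children in all five groups, treated in routine US care at about 0.05 mg/kg/day, showed substantial catch-up of 1.0 to 1.4 standard deviations over three years, fastest in the first year. That is roughly 6 to 10 cm more than if they had stayed on their starting centile. Smaller later increments mean that catch-up is slowing while the earlier gain is retained. Use one age- and sex-specific reference throughout, and report baseline characteristics, numbers followed and pubertal entry beside each mean. Most of the gain is probably due to treatment, although the registry won't establish the exact share, rank the diagnoses by responsiveness or predict adult height.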